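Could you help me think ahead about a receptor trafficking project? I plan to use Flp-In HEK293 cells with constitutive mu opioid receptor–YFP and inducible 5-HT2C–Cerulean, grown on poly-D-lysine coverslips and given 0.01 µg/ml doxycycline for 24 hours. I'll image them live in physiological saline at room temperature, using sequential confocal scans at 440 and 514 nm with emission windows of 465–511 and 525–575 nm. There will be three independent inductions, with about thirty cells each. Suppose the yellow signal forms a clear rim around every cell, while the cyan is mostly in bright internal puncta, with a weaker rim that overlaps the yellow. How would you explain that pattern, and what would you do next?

Both receptors pass through the secretory pathway to the surface. Unstimulated mu receptor largely stays there, whereas 5-HT2C, particularly in its less edited forms, is constitutively active and internalizes without agonist. Some may also remain in biosynthetic compartments.

The tags then have to fluoresce. Acidic vesicles dim YFP more than Cerulean, so cyan-only puncta could conceal some mu receptor, although this would not undermine its clear surface localization.

Finally, the light must reach the correct channel. YFP is weakly excited at 440 nm and emits little below 511 nm, so leakage should be small. It would also reproduce the yellow rim and could not create bright puncta where yellow is absent. Autofluorescence can be punctate, but is usually faint beside an expressed fluorescent protein in healthy HEK293 cells.

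The likeliest explanation is therefore surface mu receptor alongside mostly intracellular, constitutively internalized 5-HT2C, with a smaller surface pool. The shared rim does not establish heteromers. Next, image uninduced cells at identical settings to measure cyan background, then test whether a 5-HT2C inverse agonist during induction shifts cyan to the rim. An endosomal marker would identify the puncta, and subsequent agonist trafficking experiments should be run at 37 °C.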